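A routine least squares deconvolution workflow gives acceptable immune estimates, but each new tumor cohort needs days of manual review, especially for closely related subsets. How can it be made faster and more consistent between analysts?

Turn the review into scripted checks with fixed thresholds, so analysts only see the exceptions. Related subsets probably take longest because their profiles are nearly collinear, so a few genes can decide how their shared signal is split.

1. Freeze the reference, starting markers, preprocessing and nonnegative solver in one versioned pipeline.

2. Decide once which subsets are separable, using simulated mixtures with tumor background and held-out donors. Report those that fail as their parent population.

3. For unweighted linear-scale fits, flag unnormalized CD4 and CD8 estimates correlating at r ≤ -0.3 within a cancer type. Genes extreme in the tumors can dominate squared error even after reference trimming. Drop each tumor's highest signature gene from all tumors and the reference, refit, and repeat until r exceeds -0.3. This is a heuristic, so log the removals, check against staining, and merge if discriminating markers run out.

4. Bootstrap the marker genes about 200 times per sample. When two subsets still trade off but their sum is stable, report the sum automatically.

5. Flag missing markers, high normalized residuals, weak immune signal and wide intervals. Tune the cutoffs on previously reviewed cohorts, then test them on another.

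6. Give each flag a written action, such as accept, merge, rerun or exclude, and log overrides. Have two analysts independently review about twenty samples and tighten the rules wherever they disagree.

7. Include pure profiles and known mixtures in every run to catch labeling and scaling errors.

If an essential subset remains unstable, try a tumor-matched single-cell reference with a weighted method such as DWLS, or measure it by flow or multiplex staining. I'd start with the last few cohorts' review notes, since the most frequent manual decisions are the ones to automate first.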